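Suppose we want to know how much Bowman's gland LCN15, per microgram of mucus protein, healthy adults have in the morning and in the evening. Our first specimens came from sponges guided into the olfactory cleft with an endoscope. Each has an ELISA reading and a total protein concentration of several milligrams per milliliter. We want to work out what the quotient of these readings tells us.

Let f be the fraction of collected protein that comes from olfactory mucus. Let G and B be LCN15 per unit protein in olfactory and respiratory mucus. At protein concentration P and dilution factor D, the assays read P/D and [fG + (1 − f)B]P/D. Their quotient is therefore R = fG + (1 − f)B.

Dilution and yield both cancel. Because G greatly exceeds B, collection should maximize f. Endoscopic placement does not ensure this, since olfactory mucosa is patchy and recessed, and sponges probably absorb mainly respiratory mucus. Saline pooled in the cleft can reach further, and its dilution leaves R unchanged.

Accordingly, instill 1 mL of 37°C saline into one nostril while the volunteer kneels with forehead on the floor. After one minute, have them stand, collect the drainage, snap-freeze it, and store it at −80°C. Expect R to be around ten times the sponge value.

This mixing explanation is untested, so check your samples. Estimate B from a sponge left in the nostril for ten minutes, and confirm that R/B reaches several tens before comparing times of day.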